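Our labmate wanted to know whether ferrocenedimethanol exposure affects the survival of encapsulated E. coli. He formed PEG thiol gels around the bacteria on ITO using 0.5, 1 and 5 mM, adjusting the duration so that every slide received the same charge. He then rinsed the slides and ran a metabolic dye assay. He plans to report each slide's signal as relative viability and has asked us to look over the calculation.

This calculation could mistake missing cells for dead ones. Below about 2 mM mediator, little gel forms despite equal charge, probably because the bacteria divert the oxidant before it crosslinks PEG. Untrapped cells then wash away. He should image the rinsed slides, count retained cells and express activity per cell, treating nearly empty slides as failed depositions. Extending those runs is unlikely to rescue them. To examine further exposure, he could make all gels at 5 mM and then soak them at different concentrations, while testing the initial exposure separately in suspension.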